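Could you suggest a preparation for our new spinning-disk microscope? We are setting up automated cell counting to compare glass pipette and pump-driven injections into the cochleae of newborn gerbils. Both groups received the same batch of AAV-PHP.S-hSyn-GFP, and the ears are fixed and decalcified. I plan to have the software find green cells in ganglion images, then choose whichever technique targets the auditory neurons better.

Give the software inner hair cells to count as well. After injection at this age, hSyn can drive expression in most of them, which ganglion images would never reveal. Slice each cochlea at about 220 µm, perpendicular to the modiolus, to keep long hair cell rows with their neurons. Thin axial cuts sample too few. Label GFP, parvalbumin and calretinin, clear the slices, and image both regions per turn. Rank the techniques on positive and total densities of each cell type. Evidence across delivery techniques is sparse, so measure both groups.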